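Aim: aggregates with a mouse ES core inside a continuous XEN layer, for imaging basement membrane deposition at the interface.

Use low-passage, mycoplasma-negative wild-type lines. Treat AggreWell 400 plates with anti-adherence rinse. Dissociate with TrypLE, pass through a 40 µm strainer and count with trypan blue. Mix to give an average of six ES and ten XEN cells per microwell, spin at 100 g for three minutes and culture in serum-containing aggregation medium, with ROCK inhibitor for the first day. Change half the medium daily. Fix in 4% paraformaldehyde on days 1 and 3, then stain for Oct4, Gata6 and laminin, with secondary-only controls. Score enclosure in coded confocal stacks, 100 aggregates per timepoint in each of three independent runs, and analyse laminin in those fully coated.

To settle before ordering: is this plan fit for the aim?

Whether ten XEN cells can keep a growing core covered is mainly a question of area. At roughly 1,000 cubic micrometres per cell, six ES cells form a ball with about 1,600 square micrometres of surface. Each XEN cell would need to cover about 160 square micrometres, a patch only 13 micrometres across, which is well within reach of a spreading cell.

The core may then grow faster than its coat. Assuming rough doubling times of 14 hours for ES cells and 24 hours for XEN cells, day 3 brings about 200 and 80 cells respectively. Surface area rises only with the two-thirds power of volume, so the core then presents around 17,000 square micrometres, or about 200 per XEN cell. The demand on each cell barely increases, and the coat should keep pace. Random loading will leave some microwells short of XEN cells, but almost all will receive both types, and scoring enclosure keeps incomplete coats out of the laminin analysis.

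Nutrient supply also looks adequate. About 1,200 microwells give roughly 20,000 cells per well at seeding and a few hundred thousand by day 3, which a normal well volume with daily half changes should support. Aggregates around 100 micrometres across or smaller are unlikely to become hypoxic, and are small enough for ordinary whole-mount staining and confocal imaging.

ROCK inhibition could delay sorting by lowering cortical tension, but two days remain after dosing stops, with the inhibitor diluted at each change. Patchy enclosure on day 1 would therefore not imply failure. XEN cells also hold abundant laminin internally, but confocal sections with Oct4 and Gata6 marking the two populations should distinguish cytoplasmic signal from a sheet at the interface. Three days is a reasonable interval for early deposition.

No identified risk justifies altering the design, so order and proceed as planned. It is likely to provide enough fully coated aggregates for the imaging, although the exact yield will depend on the lines.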